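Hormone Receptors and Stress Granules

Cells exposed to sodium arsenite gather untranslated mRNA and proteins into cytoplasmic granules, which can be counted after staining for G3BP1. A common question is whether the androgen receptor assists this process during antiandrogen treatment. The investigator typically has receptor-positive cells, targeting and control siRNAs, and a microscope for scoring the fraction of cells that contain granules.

A supporting factor is best tested under barely sufficient stress. Pretreatment with 10 µM enzalutamide for 24 hours allows about 20 µM arsenite, ordinarily ineffective, to trigger granules. Treat this as a provisional value from one cell line, and select the lowest dose that clearly works in drug-treated controls while leaving vehicle controls at background.

Under that combination, score both siRNA groups at 30, 60 and 75 minutes. Knockdown postpones assembly, so the difference appears early and then closes. Late fixation misses it, as do conventional doses exceeding about 100 µM.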